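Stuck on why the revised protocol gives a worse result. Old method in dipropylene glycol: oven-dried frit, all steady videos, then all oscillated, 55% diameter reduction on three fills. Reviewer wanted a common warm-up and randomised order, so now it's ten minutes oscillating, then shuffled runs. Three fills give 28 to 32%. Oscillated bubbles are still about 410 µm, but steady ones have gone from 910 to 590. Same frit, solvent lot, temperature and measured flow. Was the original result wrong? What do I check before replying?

Your original 55% is probably right, and the new protocol has likely contaminated your control. Only the steady value moved, and previously it was always measured on a dried frit that had never been pulsed. In a viscous, wetting liquid, reverse pulses probably draw liquid into the pores, wetting and narrowing them, so later steady bubbles are smaller too. Both the warm-up and the shuffling put oscillation ahead of your steady runs.

Before replying, I'd check the following:

1. Separate pulsing from soaking time. Start with an oven-dried frit, measure steady bubbles, oscillate for ten minutes, then measure steady again. On other fills, use only steady flow for a full session, ideally doing three of each. A fall from about 910 to 590 µm only after pulsing shows carryover. If both fall equally, ordinary wetting with time is enough to explain it, and 55% is too high.

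2. See how long it lasts. Sort your shuffled steady runs by what preceded them, and follow one for at least an hour after pulsing stops. Carryover can last half an hour, or possibly until the frit is dried, so a stable 590 µm doesn't prove recovery. Accept a washout only if the original mean and size distribution both return.

3. Inspect the existing videos. Small bubbles left over from pulsing could pull the steady average down, so compare sizes at detachment. If fresh bubbles are still near 910 µm, allow more clearing time. Also compare active sites and any back pressure records, since changes there would support carryover.

If carryover is confirmed, keep 55% as the main result, and report steady flow after oscillation as a third condition, 35% below baseline. Tell the reviewer why shuffling understates the effect, and offer a common steady warm-up, all baselines before any pulsing, and the steady-only fills as a drift control. Include the before and after test as a supplementary figure.

If the tests are inconclusive, I'd disclose both protocols, label each figure by its baseline, and describe wetting as a possible explanation.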